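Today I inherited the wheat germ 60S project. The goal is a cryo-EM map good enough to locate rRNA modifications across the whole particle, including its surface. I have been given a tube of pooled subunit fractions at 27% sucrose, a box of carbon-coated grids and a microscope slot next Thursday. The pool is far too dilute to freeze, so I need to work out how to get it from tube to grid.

My instinct is to remove all the sugar for contrast, but that could clump free subunits and disorder the very surface I need. Instead, I will add five volumes of buffer containing 9% sucrose to reach 12%, concentrate to 2 µM, and dilute tenfold before plunging to leave 1.2%. Those targets have only thin support, from human subunits, so I will screen either side. Neither carbon nor a sharp core guarantees intact particles. If outer rRNA is absent, I will prepare them again with more sucrose before blaming flexibility.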